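**Planning replicates for origin deletions**

When the part being sampled changes across a comparison, the change is easily attributed to the whole. A lung-function reference pooled across ancestries predicts unexpectedly large volumes in very old adults. Its age curve probably absorbs a shift in who was measured, since Europeans, whose predicted volumes are largest, dominate the oldest data.

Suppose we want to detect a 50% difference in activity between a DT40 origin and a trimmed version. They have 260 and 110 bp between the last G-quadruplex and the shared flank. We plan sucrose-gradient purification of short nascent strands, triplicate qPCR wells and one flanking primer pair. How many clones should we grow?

As with the age bands, each group supplies a different kind of sample, creating a bias that replication cannot average away. Construct takes the place of age, and amplicon position that of ancestry. The trimmed origin is read 150 bp nearer its motifs, and such shifts can roughly double the signal. More clones would only make a false gain more convincing, so match distances before choosing a number.

1. Centre amplicons 330 bp from the last required motif: 70 bp into the parent's flank and 220 bp into the trimmed one's.
2. Calibrate each pair on the corresponding genomic DNA.
3. Pilot at least two independent clones per construct, normalising to an endogenous origin.
4. Set the final number from the clone-to-clone variation at that matched distance.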